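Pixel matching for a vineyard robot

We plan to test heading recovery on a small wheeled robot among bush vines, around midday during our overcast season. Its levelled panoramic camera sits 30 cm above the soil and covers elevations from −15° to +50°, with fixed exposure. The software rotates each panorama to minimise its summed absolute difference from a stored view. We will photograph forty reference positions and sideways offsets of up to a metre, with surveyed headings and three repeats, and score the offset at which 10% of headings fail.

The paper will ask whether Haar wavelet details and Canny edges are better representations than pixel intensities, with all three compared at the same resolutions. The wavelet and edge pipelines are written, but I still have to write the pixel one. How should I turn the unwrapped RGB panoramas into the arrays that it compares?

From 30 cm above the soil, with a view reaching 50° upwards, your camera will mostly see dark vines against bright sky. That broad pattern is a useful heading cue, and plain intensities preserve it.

Before settling for them, though, consider what your other two pipelines do to that sky. Overcast cloud has little fine detail, so both reduce it almost to zero. A comparison with raw pixels would change two things at once, extracting features and removing the sky's brightness.

The second change could matter by itself. In a sum of absolute differences, cloud against vine costs far more than one leaf against another. The best rotation will tend to line up the biggest silhouettes, and those are the close vines whose bearings change most with a sideways step. Raw pixels could lose for that reason alone.

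So convert to floating point greyscale, mask the sky, and set it to zero in every reference and test panorama, leaving vine and soil intensities as they are. Then average down to each resolution. Since the vines are dark, this should soften the skyline while retaining it as a cue. Check that the mask spares bright ground, and report unmasked greyscale too. An encoding that beats only the unmasked version has not shown that it is better than pixel intensities.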